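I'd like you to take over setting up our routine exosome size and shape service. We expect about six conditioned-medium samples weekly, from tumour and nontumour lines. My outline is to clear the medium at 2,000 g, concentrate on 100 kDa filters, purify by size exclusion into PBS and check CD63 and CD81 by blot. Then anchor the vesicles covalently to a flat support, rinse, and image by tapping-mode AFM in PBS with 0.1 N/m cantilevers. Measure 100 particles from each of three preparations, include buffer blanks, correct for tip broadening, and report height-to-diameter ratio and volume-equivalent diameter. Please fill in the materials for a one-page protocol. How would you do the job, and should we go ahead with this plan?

A vesicle in this workflow spends most of its time suspended in isotonic fluid, where it should stay roughly spherical. Filtration may lose or aggregate some particles, but gentle concentration followed by size exclusion is reasonable, and imaging in PBS avoids drying collapse. Soft cantilevers at minimal force should limit indentation, while tip broadening is already addressed.

The larger disturbance comes on landing. Once the first covalent bonds form, neighbouring membrane proteins meet the reactive surface and bind too, pulling the vesicle into a cap. Flattening then depends on linker density, contact time, membrane stiffness and surface protein content. Tumour and nontumour vesicles that are equally round in suspension could therefore give reproducibly different ratios. Volume-equivalent diameter is also vulnerable, because a membrane can barely stretch, so substantial flattening requires water to leave. Membrane area is better conserved, provided the vesicle does not rupture.

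Particle origin matters too. If the medium contains serum, bovine vesicles and lipoproteins can survive purification. Buffer blanks would miss them, and positive CD63 and CD81 blots would not identify the individual particles imaged.

Suitable materials are regenerated cellulose 100 kDa filters, Sepharose CL-2B columns, filtered PBS, antibodies validated for nonreducing blots, and silicon nitride probes with a tip calibration standard. For anchoring, use freshly cleaved mica treated with aminopropyltriethoxysilane and glutaraldehyde, rinsed before loading. A fixed incubation of roughly 20 minutes is a starting point, followed by a glycine quench, keeping the surface wet throughout.

I would go ahead with two changes. First, report the ratio and volume as properties of surface-bound particles, adding an area-equivalent diameter from the same images and checking representative preparations by cryo-electron microscopy before claiming native size or shape. Second, process unconditioned medium as a blank. I am confident that anchoring risks distorting the measurements, though unsure by how much.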